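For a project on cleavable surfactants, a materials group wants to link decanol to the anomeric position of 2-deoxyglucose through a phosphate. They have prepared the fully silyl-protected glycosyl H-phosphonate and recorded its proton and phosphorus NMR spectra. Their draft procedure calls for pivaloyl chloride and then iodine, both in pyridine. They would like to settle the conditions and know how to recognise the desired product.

An activated phosphorus group at a reactive sugar's anomeric carbon is a good leaving group.

**1. What does that imply for the draft?**

Pyridine is a nucleophile, and at solvent concentration it can take that group's place, making an N-glycosyl pyridinium salt a major by-product. The more crowded 2,6-lutidine should replace it everywhere, including in the oxidant.

**2. How should the surfactant precursor be made?**

For each 0.1 mmol of dried salt, use 1–2.4 mL of dry lutidine and five equivalents of decanol, then drip in 4.5 equivalents of pivaloyl chloride. Track the room-temperature coupling by ³¹P NMR, expecting it to take roughly a day. On completion, chill to 0 °C and treat for an hour with 1.5 equivalents of iodine in 50:1 lutidine/water. Quench with buffered thiosulfate, extract and chromatograph with triethylamine in the eluent.

**3. What would count as success?**

Look for a resonance around −2 ppm in CDCl₃ and retained coupling between phosphorus and the anomeric proton. About 40% is a reasonable planning yield, but extending these conditions to deoxyglucose is untested, so try a small portion first.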